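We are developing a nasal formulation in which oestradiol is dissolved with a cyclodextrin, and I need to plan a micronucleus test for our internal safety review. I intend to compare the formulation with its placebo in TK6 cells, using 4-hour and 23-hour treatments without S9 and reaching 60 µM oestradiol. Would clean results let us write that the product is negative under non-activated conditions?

Add a 48-hour exposure, followed by washout and 23 hours in 4.5 µg/ml cytochalasin B, before writing that. Your active ingredient passes both of the proposed treatments in TK6 cells, yet is positive at 40 µM and higher on this longer one.

In the new arm, test the formulation and plain oestradiol across 40–60 µM, with matched placebo and solvent controls. Grow a second set without cytochalasin B, divide treated population doublings by control doublings, and interpret only doses giving more than about 0.5.

Is the longer exposure certain to reveal an effect of your product? No. It works for oestradiol itself in these cells, but cyclodextrin binds the hormone and may change how much reaches them. That is why the plain oestradiol belongs in the run. If even that fails to respond, investigate the assay's sensitivity before interpreting the product.

Run all three schedules, and call the formulation negative under these conditions only if it stays at background throughout while plain oestradiol responds after 48 hours.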